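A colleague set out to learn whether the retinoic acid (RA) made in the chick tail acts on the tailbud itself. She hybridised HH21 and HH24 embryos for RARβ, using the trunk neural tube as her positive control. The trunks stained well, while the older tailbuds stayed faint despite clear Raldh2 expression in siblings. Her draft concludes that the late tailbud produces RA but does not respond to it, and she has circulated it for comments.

The conclusion does not follow, because RARβ underreports RA activity in the late chick tailbud. Her control demonstrates a functioning probe but leaves the gene's sensitivity in tail cells untested. The essential repair is to use Crabp2 and show that its staining in the tailbud depends on RA. Crabp2 has DR1/DR2 response elements, whereas RARβ has DR5. Different receptor combinations might read them, though that remains unproven.

She should proceed as follows.

1. Prepare an antisense Crabp2 probe from the roughly 414-base coding region with short flanks, verifying that the template is not Crabp1.
2. Hybridise embryos spanning HH19-26. Stain stage-matched siblings for Raldh2 and Cyp26a to locate synthesis and breakdown, retaining RARβ only for comparison.
3. Take medial sagittal, lateral sagittal and transverse sections. Record mesoderm progenitors and the neural and notochord portions of the chordoneural hinge separately.
4. Check the progression. Crabp2 should mark progenitors but not the hinge at HH19-22. By HH24 it should include the neural hinge and most medial progenitors, sparing distal notochord, where a few cells should appear by HH26.
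5. Grow matched HH19-22 tailbud explants for 24 hours in vehicle, RAR and RXR antagonists (5 µM), the synthesis inhibitor disulfiram (1-10 µM), or all-trans RA (100 nM). Develop every group's stain together.
6. Look for less Crabp2 after either inhibitory treatment and more after RA. Allow enough explants for about a quarter to show no clear antagonist response.

The inhibitors carry the most weight, since a gene can be inducible by added RA without normally depending on it.

The evidence for this readout is qualitative and rests on small samples, which makes her own controls valuable. The revised draft should not infer concentration from staining, treat Crabp2-negative cells as certainly inactive, or extend the pattern to mouse. Her trunk RARβ observations can stand.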